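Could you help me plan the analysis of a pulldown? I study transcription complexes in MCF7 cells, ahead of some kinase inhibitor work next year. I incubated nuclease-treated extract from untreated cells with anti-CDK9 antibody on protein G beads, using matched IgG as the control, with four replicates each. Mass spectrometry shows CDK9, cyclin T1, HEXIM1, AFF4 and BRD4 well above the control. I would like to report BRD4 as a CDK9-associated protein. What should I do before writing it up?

Your interpretation is sound, and a standard co-immunoprecipitation analysis will do.

BRD4 needs more caution when the bait is an immobilized kinase inhibitor. Such ligands can occupy acetyl-lysine pockets and collect BRD2, BRD3 and BRD4 together, so those proteins count as putative direct binders even when CDK9 is also recovered. Your bait is an antibody, and the cells were untreated. There is no inhibitor on the beads for a bromodomain to bind.

I would proceed as follows.

1. Log-transform the intensities, compare anti-CDK9 with IgG across the replicates, and control the false discovery rate.

2. Check that BRD4 is identified by several unique peptides and is consistently enriched.

3. Use cyclin T1, HEXIM1 and AFF4 as evidence that you recovered native CDK9 complexes.

4. Confirm the association with a second CDK9 antibody or a reciprocal BRD4 immunoprecipitation, as you would for any hit.

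Then report BRD4 as CDK9-associated, in keeping with its known recruitment of CDK9-cyclin T through its C-terminal motif. This experiment does not call for bromodomain competition or pocket mutants.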